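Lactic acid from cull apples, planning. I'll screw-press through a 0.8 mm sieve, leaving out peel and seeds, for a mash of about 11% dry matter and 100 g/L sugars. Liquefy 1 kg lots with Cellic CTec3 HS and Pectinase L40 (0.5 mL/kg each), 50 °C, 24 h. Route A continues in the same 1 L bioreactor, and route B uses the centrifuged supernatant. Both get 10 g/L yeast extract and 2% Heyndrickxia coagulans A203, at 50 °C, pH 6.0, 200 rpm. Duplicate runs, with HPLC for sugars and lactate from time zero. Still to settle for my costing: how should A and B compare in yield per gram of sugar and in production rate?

A and B should come out about the same on both counts. For costing, use one set of rough figures for both: 0.8–0.9 g lactic acid per gram of sugar consumed, and an average of 2–4 g/L/h, finishing in one to two days. The runs will supply the exact values.

Both routes give the same strain the same dissolved sugars, acids and yeast extract at the same pH and temperature. The only real difference is the residual solids in A. Could they slow it down? They would have to thicken the broth enough to upset pH control, or carry an inhibitor. But sugars account for roughly 9–10 of the 11 percentage points of dry matter, leaving only 1–2% for everything else, some of it soluble. Peel and seeds are already out, and the enzymes will break down the pectin and some of the remaining fibre. That leaves a thin suspension, easily mixed at 200 rpm in 1 L, and lactate production needs no oxygen transfer. Soluble phenolics go into both routes. Continued hydrolysis in A could release only a little extra sugar.

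The cost difference lies in handling. B adds a centrifugation step and loses some sugary liquid with the pellet, so it gives slightly less lactate per kilogram of apples. Cost A as the default, with solids removed along with the cells after fermentation.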